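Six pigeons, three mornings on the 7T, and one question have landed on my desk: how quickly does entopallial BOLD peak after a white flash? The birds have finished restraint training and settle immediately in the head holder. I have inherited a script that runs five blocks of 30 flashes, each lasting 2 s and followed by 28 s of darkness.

Birds that settled will probably nap, and discarding naps could cost most of my trials. They need a reason to watch. With ethical clearance, I'll remove their drinkers from the evening before until scanning ends, and present 0.2 ml of water for 1 s inside every flash. With the pedestal locked and the lower jaw free, motion should be negligible. I'll handle reward activity by logging jaw movements and staying within the entopallium, though my peak will still describe flash and sip together. The gain is unquantified, so I'll compare any fading runs against the drinking log.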